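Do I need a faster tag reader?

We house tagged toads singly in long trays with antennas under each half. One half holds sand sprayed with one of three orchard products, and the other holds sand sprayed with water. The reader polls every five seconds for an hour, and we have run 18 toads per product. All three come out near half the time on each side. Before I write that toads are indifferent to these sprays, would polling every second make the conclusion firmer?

Keep your reader and leave it running for a day. In the first hour, some toads never move, and others have yet to choose where to rest. A spray can give about 50% then, yet a quarter or less over 24 hours. Faster polling or extra toads would only describe the same unrepresentative hour more precisely. Its confidence interval cannot tell you how strong avoidance becomes later.

1. Run each animal for about 24 hours, including the normal dark period. Use infrared for any night filming.

2. If storage is tight, poll less often. A position every 15 minutes, or even hourly, gives nearly the same mean, although borderline effects may lose significance.

3. Discard positions in a strip along the boundary, including ambiguous reads from both antennas.

4. With evenly spaced polls, calculate each toad's occupancy as 100 × treated reads / (treated reads + clean reads).

5. Compare those percentages with 50% using a Wilcoxon signed-rank test for each product, and control the false discovery rate across the three, for example with the Benjamini–Hochberg procedure. Eighteen animals is reasonable, but individuals vary widely, so follow up trends.

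6. Plot hourly and cumulative occupancy, and confirm that the toads visited both halves. Run longer if the cumulative curve is still moving. Do make this check, because the evidence for a full day comes from one species on fresh residues, and the shortest adequate test is unknown.

7. If your antennas resolve distance, divide distance moved on each side by time spent there. More movement per hour on sprayed sand fits reluctance to rest there, but is not independent proof.

For now, write: "No avoidance was detected within one hour, which was too short to establish whether these products are avoided." If avoidance does emerge, it may be weaker on orchard soil and would not show that wild toads are protected.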